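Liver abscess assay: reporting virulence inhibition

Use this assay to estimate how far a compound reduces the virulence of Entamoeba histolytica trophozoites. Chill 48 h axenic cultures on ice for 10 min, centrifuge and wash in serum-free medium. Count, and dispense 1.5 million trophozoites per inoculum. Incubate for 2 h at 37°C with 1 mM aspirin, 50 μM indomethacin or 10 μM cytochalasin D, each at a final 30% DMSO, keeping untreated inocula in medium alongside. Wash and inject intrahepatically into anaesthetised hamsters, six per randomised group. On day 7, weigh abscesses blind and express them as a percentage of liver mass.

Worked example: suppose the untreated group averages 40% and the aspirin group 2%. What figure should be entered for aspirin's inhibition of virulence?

Let's start with the arithmetic. Going from 40% to 2% gives (40 − 2)/40, a 95% reduction. To assign that to aspirin's effect on virulence, we need both groups to receive living amoebae that differ only in their exposure to aspirin.

Now we compare the tubes. One holds amoebae in medium, while the other holds amoebae in aspirin plus 30% DMSO for two hours at 37°C. That is roughly 4 M solvent, about thirty times the usual upper limit for a vehicle and well above what is used for freezing cells. Trophozoites have no protective cyst wall. We should expect severe membrane and protein damage during the warm incubation, followed by osmotic shock when we wash them.

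Is that enough to explain the result? We would need to lose most of the viable inoculum, and under these conditions near-complete killing is likely. We counted before treatment, so the nominal 1.5 million would conceal the loss. Dead or dying amoebae won't establish abscesses, and a small residual lesion could reflect a few survivors or injection injury. We would expect the indomethacin and cytochalasin D groups to collapse too, as would a DMSO-only group. Aspirin might have some toxicity of its own, but we couldn't detect it against this background.

So we should enter no figure for aspirin, and record the result as not determinable because of solvent toxicity and the missing vehicle control. The apparent 95% most likely reflects DMSO killing. Before using more hamsters, we should check whether 30% is a transcription error, bring the final DMSO to about 0.5% or less and match it in the controls. We should then confirm comparable viability and regrowth after washing, and give each group equal numbers of live cells. Simply adding a 30% DMSO control would leave almost no abscess for aspirin to inhibit.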